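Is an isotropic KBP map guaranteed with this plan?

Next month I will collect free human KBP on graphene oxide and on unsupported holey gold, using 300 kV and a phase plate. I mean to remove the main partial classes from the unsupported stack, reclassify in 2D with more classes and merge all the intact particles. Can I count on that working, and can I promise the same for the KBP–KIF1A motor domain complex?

For free KBP on that setup, it works provided the ice is thin and you gather enough particles. Expect to set aside some four fifths of the unsupported particles as incomplete. The rest show orientations that are rare on graphene oxide, and adding enough of them converts a smeared reconstruction into an isotropic one. Thick ice won't give usable classes.

Judge each class by sharpness and completeness against the graphene oxide averages, and never reject one just for being small. If the harvest is meager, record more untilted movies on holey gold at 0.3 mg/ml. Such grids can end up contributing more than half of the final set.

Make no such promise for the complex. The limited evidence there shows no clear complex classes in unsupported ice, so there may be nothing to recover. Go ahead with your plan for free KBP. For the complex, inspect the unsupported classes first, and if they add no views, run a 30–35° tilt trial, which can help despite the weaker signal.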